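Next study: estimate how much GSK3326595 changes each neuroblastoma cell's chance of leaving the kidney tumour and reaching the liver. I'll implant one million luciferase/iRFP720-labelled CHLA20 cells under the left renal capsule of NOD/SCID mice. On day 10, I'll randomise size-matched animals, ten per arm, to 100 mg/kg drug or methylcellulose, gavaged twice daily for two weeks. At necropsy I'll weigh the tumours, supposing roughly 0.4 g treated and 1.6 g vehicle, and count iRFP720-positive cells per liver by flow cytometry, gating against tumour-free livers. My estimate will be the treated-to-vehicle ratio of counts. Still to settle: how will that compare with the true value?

Let's walk through what touches these cells. Methylcellulose, gavage stress and capsule surgery are shared by both arms, so they should largely cancel. Liver digestion loses cells, but probably a similar fraction in each arm. The iRFP720 signal depends on expression and biliverdin, and a PRMT5 inhibitor could alter expression. However, bright cells would have to dim severalfold to slip into the liver background, which seems unlikely and is easily checked in the dissociated primaries.

The drug itself does much more than alter escape, because it leaves us with a quarter as much tumour. Liver counts reflect the number of cells available to leave, multiplied by each one's chance of arriving. What matters is burden over the whole fortnight, since the arms start equal. If we assume roughly 0.1 g at day 10 and exponential growth, average burdens are about 0.22 g and 0.54 g. We would then see a count ratio near 0.4 with no change at all in per-cell escape.

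The drug also reaches the liver, where it probably slows the division or survival of cells that have already arrived. Flow cytometry counts their descendants too, so just one lost doubling halves the ratio again. Cells seeded before day 10 could dilute a true effect on escape, but they come from a small tumour and their progeny face the same growth inhibition.

Our ratio will therefore most likely be lower than the true per-cell ratio, overstating the drug's benefit by roughly two- to fourfold, and possibly more. Even a ratio of 0.25 could occur with no effect on dissemination. We should report it as reduced liver burden. To approach the per-cell chance, we need to divide by primary burden integrated from serial imaging, and measure liver outgrowth separately by starting treatment after direct seeding. Dividing by final weight alone won't separate these effects.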